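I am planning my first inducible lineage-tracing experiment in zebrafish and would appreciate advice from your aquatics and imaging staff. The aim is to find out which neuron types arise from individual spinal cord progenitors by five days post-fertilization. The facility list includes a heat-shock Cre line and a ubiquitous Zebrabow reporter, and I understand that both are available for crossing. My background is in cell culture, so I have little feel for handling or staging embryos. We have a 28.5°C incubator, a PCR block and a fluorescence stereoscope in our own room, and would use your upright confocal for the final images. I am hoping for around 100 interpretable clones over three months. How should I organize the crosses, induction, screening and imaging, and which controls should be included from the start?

Spend the first two or three weeks finding a heat shock that gives only a few well-separated spinal clones per fish. Cross Cre males to Zebrabow females, avoiding maternal Cre, with about six pairs weekly. Pull dividers for timed spawning, keep 50 embryos per dish at 28.5°C, and ask for a staging and mounting lesson.

At about 10 to 12 hours post-fertilization, put embryos in PCR tubes with 100 µl medium and compare 2, 5, 10 and 20 minutes at 37°C. Shock earlier if you need the firstborn primary neurons. Add 0.003% PTU from 24 hours to suppress pigment.

Screen at two days, although dim clones may need the confocal, and house positives individually. At five days, anesthetize in tricaine, mount laterally in 1% low-melting agarose, and use a 20x dipping objective with sequential channels, 1 µm steps and fixed settings. Identify neurons by soma position and axon trajectory. Confirm your animal approval covers that age.

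Include unshocked siblings in every clutch to measure leak, plus shocked reporter-only fish. Image a subset early to check that clones start as single cells or pairs, remembering that sisters can cross the midline. Check early, too, that neurons remain bright at day five.

Imaging 15 to 20 fish weekly for eight weeks should reach 100 clones, allowing for rejects.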